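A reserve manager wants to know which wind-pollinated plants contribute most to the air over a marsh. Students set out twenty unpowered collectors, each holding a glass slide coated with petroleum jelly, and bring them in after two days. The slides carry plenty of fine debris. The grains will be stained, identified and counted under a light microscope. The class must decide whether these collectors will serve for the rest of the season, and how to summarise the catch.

A collector must suit the analysis that follows it. Coatings become a concern when trace airborne DNA has to be extracted and amplified, as in vertebrate surveys. There, greasy gauze can yield fewer taxa than dry cotton with a suitable kit, and adhesive plate seals can give non-specific PCR bands.

These grains, however, will be identified by their appearance. There is no extraction or PCR for the jelly to affect, and it usefully holds the pollen in place. The class should keep the coated slides.

Apply a thin, even film, and keep the height, orientation and exposure time constant. After collection, add a stained mounting medium and a coverslip. Scan evenly spaced strips at about 400 times magnification, identifying grains against reference material. For each pollen type, divide the count by the area examined and the days exposed to obtain grains per square centimetre per day. Report the mean and spread across slides. These values describe deposition, which depends on wind and grain size as well as on concentration in the air.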